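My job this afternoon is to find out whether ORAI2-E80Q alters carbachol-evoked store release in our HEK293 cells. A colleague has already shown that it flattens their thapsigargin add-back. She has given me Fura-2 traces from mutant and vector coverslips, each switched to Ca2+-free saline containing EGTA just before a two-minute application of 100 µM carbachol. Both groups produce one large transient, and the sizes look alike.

I would be wary if I were using that flat add-back to claim that prolonged spiking in Ca2+-containing saline needed no entry. Pore mutants can apparently let through enough undetected Ca2+ to refill stores between spikes. Here, though, the bath contains EGTA and no added Ca2+. Any channels that escaped inhibition have essentially no Ca2+ to admit, so I can read the transient as store release in both groups.

The usual analysis will do. I will subtract background, calculate 340/380 ratios and take each cell's baseline just before carbachol. Then I will measure peak height and area above baseline over the same two minutes, checking that the dye is not near saturation. I will include mutant cells by their expression marker, average within coverslips and compare the groups across independent transfections.

I will report the difference with its confidence interval. If that interval is narrow and close to zero, my answer is that E80Q has no appreciable effect on release at this carbachol dose.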